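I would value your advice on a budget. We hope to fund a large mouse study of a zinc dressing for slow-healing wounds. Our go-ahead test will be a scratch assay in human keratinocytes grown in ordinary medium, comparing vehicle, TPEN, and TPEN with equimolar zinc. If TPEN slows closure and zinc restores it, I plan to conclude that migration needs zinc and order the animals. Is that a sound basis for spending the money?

That result would justify only "probably metal-dependent." TPEN strips Cu(I) from a strong synthetic ligand in aerated, zinc-free buffer, as oxygen locks the metal into Cu(II)-TPEN. Zinc preloading blocks this capture. TPEN also depletes copper and manganese in copper-loaded fibroblasts, and if it does likewise in your unsupplemented keratinocytes, a perfect rescue could send you after the wrong metal.

I would spend a little on these steps first.

1. Beside vehicle and TPEN, run the membrane-permeant Cu(I) chelator PSP-2 and PSP-2 preloaded with equimolar Cu(I). Start at 10 µM for five hours.
2. Read viability in every group, so that you will notice if the loaded compound is itself harmful.
3. Measure total copper, manganese and zinc by inductively coupled plasma mass spectrometry. Do not trust a negative PSP-2 result unless copper fell.

Should free PSP-2 slow closure while its loaded form is inactive and nontoxic, investigate copper next, keeping zinc as a possible contributor. Hold the animal order until you have checked copper and manganese and an independent test, such as a zinc transporter knockdown, supports zinc.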